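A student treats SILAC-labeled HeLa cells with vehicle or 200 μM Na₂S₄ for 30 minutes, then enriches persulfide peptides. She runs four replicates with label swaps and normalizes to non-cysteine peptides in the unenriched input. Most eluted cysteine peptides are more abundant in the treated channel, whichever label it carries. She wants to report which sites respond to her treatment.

1. How do these ratios arise?

Iodoacetyl-biotin tags thiols and persulfides alike. After streptavidin capture, TCEP releases the disulfide-linked persulfide peptides while ordinary thiol peptides stay bound. Untreated cells contribute many, so induction shows in the ratios rather than the identification count.

2. Does the short exposure undermine her experiment?

No. That worry applies to brief NaSH or Na₂S pulses, which can raise almost no sites. Those salts need a local pilot beside a polysulfide control, since laboratories get mixed results: total persulfidation can rise in other cells over 1 to 24 hours, a difference still unexplained. Her donor, Na₂S₄, is already a polysulfide and modifies reduced thiols directly. A broad rise is expected, so she can proceed.

3. Which sites should she report?

She should report cysteine peptides quantified in at least three replicates that rise at least 1.3-fold, with p ≤ 0.05 in a one-sample t-test of log ratios. As usual, she should confirm that only about 1-2% of bead-retained peptides carry both labels, and note that detection favors abundant proteins.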